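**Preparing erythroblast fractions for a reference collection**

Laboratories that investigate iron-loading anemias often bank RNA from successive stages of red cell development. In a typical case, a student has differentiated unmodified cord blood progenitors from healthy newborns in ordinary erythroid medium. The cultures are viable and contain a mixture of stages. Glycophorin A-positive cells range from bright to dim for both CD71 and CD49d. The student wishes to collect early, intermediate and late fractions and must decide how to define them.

Define the fractions by the two markers and sort as usual. CD71 and CD49d both decline during normal terminal differentiation, so the dimmer erythroblasts are the later ones.

This relationship can fail when heme synthesis is impaired or cells accumulate excess iron. Both markers may then be low in morphologically young cells, and their agreement proves little because one disturbance may shift both. Such cultures need staging on cytospins, checked by metabolic rescue. The student's cells are healthy, unmodified and grown in ordinary medium, so the normal calibration applies.

1. Collect and wash the cells, and keep them in cold staining buffer.

2. Stain with titrated antibodies against glycophorin A, CD71 and CD49d. Include a viability dye and a cell-permeant DNA dye, following the suppliers' staining conditions.

3. Run single-stain controls to set compensation, and fluorescence-minus-one controls to locate the boundary between dim and negative cells.

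4. Exclude debris, doublets and dead cells. Select glycophorin A-positive, DNA-positive cells to leave out reticulocytes, and use scatter to help exclude extruded nuclei.

5. Plot CD49d against CD71 and draw three gates along the population. Cells bright for both are early, those with reduced staining are intermediate, and the dimmest are late. Leave small gaps between gates to limit overlap.

6. Sort each donor's cells with the same settings and gating scheme. Rerun a small portion of each fraction to check purity.

7. Lyse the fractions promptly for RNA, and record the donor, culture day, gate and cell number.

The fractions can be reported as early, intermediate and late erythroblasts defined by surface phenotype. No rescue culture or separately timed control is needed. If the laboratory later wishes to use these gates on heme-deficient or iron-loaded cells, it must first validate them against morphology in those cells.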